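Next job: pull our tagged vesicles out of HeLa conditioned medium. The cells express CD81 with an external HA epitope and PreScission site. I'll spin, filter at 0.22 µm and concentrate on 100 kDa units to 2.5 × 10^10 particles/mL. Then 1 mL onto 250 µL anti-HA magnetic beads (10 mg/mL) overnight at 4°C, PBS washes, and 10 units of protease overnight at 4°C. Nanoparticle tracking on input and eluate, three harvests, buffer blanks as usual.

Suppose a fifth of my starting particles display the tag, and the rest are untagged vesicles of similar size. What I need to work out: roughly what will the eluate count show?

The input is 2.5 × 10^10 particles, so a fifth gives 5 × 10^9 tagged vesicles and leaves 2 × 10^10 untagged.

Is there enough bead surface? I have 2.5 mg of beads. Assuming they are about 1 µm across, that is roughly 2 × 10^9 beads, or two to three tagged vesicles each, with room for a hundred or more. Capacity is ample. Ten units of protease overnight should also be plenty, since even tens of tags per vesicle add up to less than a picomole.

Could untagged vesicles inflate the count? They would have to stick through the washes and then come off during elution. Even if 1% did both, that would add 2 × 10^8 particles, only 4% of the tagged number. The soluble protease is far too small to register in tracking. Neither changes the estimate much.

Cleavage releases intact vesicles, so their sizes should resemble the input. Capture, washing and release will each lose some, and the three harvests will tell me how much. I'll multiply concentration by volume before comparing, because a smaller elution volume raises the reading without improving recovery.

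The eluate should contain a few billion particles, with a ceiling of about 5 × 10^9. In 1 mL, that reads as up to roughly 5 × 10^9 particles/mL, a fifth of the input, and in practice somewhat less.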